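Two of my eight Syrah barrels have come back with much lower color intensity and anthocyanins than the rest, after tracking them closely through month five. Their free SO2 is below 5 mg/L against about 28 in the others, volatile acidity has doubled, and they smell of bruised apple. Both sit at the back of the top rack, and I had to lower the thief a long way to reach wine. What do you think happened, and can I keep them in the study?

Those two barrels have oxidized after losing wine and sitting with a large headspace, most likely because they were missed at topping in that awkward spot. Air used up the SO2, acetic acid bacteria raised the volatile acidity, and the bruised apple is acetaldehyde. Loose bungs or leaks are the other candidates, so check the topping log, bung fit and staves, and note how much wine each takes. A warm top rack would have added to the evaporation.

I'd keep their data through month five and exclude everything afterward from the main analysis, since rescue won't reverse the pigment loss. Report the reason, show the results with and without them, and check what replication remains if both belong to one treatment. If that treatment could itself have caused the leak, report it as an outcome.

Today, save a sample from each, look for surface film, and tell the winemaker. Rack into sound, clean vessels if there is film or leakage, top up, and restore free SO2 to about 30 mg/L. Retest in two or three days, because acetaldehyde will bind much of the first addition. If volatile acidity keeps climbing or exceeds about 0.8 g/L, consider sterile filtration, and keep the wine out of blends.

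Check the other six now, and always sample these two last, sanitizing the thief between barrels.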